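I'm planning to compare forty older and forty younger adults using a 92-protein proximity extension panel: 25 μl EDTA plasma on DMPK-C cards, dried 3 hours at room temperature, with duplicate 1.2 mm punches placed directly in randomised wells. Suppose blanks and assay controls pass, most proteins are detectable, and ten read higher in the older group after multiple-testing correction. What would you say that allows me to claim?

Proximity extension gives a signal when two antibodies bind the same protein and their attached oligonucleotides form an amplifiable template. So each protein has to come off the paper with both epitopes recognisable. Could drying spoil that? It may lower recovery of some, but DMPK-C is untreated cellulose without denaturing additives, and most of your panel is detectable. To create an age difference, the loss would have to depend on the donor's age. Both groups get the same paper, volume and drying time, and using plasma removes haematocrit effects on spreading. A shared proportional loss cancels in the comparison, and poor recovery would tend to hide differences. Randomised wells take care of plate position.

So I'd say you can claim that these ten proteins have higher relative plasma levels in your older group, as measured in dried spots. Report each effect size with its confidence interval and adjusted p-value. These are associations with age in relative assay units, and any undetected proteins simply remain unassessed.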